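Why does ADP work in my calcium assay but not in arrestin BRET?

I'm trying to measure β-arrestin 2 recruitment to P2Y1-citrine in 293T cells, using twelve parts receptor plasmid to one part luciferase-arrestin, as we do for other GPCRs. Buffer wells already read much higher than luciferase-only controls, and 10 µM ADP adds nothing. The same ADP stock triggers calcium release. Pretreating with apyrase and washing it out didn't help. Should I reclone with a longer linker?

Try far less receptor before you reclone. A fraction of P2Y1 is active spontaneously, and at 12:1 that fraction can tie up your arrestin before ADP is added. Apyrase removes released nucleotides, though perhaps not all local ones, and it cannot switch off the receptor's own activity.

A reasonable first screen in six-well format is 100 ng arrestin plasmid throughout, with receptor in roughly threefold steps from 1 to 1,000 ng. Keep total DNA equal using empty vector. Don't skip the points where receptor DNA is much scarcer than arrestin DNA, since those are the likeliest to work.

For each point, compare buffer with 10 µM ADP and, separately, 1–10 µM MRS2500 after 15 minutes. Calculate citrine emission over luciferase emission and subtract the buffer value. MRS2500 is an inverse agonist, so a clear drop where ADP does nothing points to pre-recruitment. Verify that dilution lowers the baseline without changing donor brightness.

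Use the amount giving the best reproducible ADP rise for agonist experiments. Your present ratio may still suit inverse agonist curves.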